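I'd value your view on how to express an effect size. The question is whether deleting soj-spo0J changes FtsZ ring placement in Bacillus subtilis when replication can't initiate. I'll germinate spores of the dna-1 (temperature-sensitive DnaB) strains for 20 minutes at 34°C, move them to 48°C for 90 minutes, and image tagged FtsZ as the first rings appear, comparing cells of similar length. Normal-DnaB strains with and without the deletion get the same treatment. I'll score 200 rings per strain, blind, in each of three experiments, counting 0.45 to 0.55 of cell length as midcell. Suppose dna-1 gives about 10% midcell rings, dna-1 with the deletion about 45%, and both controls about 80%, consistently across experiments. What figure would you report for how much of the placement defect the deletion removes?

Let's follow a cell from the spore to the final percentage and see what gets left behind. We start with outgrowing spores, whose physiology differs from that of vegetative cells. Could that produce the placement pattern? It would have to act selectively on the blocked strains, and differently with the deletion, because both controls pass through the same germination and heat shift and still place 80% of rings centrally. Outgrowth evidently supports normal placement, and it gives us a clean block before the first replication round. The exact percentage might differ in vegetative cells, but the comparison here holds.

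Next, a cell enters our count only if it makes a visible ring. If the deletion merely suppressed off-centre rings, the midcell share would rise without any extra central rings. To go from 10% to 45% that way, we would have to lose about 86% of the off-centre rings, and total ring frequency would fall more than fourfold. That would be obvious while scoring, so we can simply note the fraction of cells with rings. Scoring first rings at similar lengths also limits distortion from faster outgrowth or later divisions.

Now we reach the arithmetic. Our ceiling is 80%, since that is what unblocked cells achieve, and the deletion doesn't move it. Without the deletion, the block costs 80 minus 10, or 70 percentage points. With the deletion, it costs 80 minus 45, or 35 points. The fraction removed is therefore (45 − 10)/(80 − 10), which is 0.5.

We would report that the deletion removes about 50% of the midcell placement defect in outgrowing dna-1 cells, raising midcell rings by 35 percentage points, from 10% to 45%, against 80% in controls. We would calculate that fraction for each experiment and show the three values with their mean.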